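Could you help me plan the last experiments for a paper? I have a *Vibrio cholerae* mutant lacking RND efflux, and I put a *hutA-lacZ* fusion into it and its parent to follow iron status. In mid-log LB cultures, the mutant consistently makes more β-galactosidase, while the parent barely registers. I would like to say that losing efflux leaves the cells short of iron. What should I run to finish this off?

First find out which regulator is driving your fusion. Fur represses *hutA*, but the Cpx envelope stress response induces it, and efflux loss activates Cpx in LB. A reproducible rise over a low baseline fits either cause.

1. Delete *cpxR* in both strains, and assay *hutA* in all four side by side.
2. Under the same conditions, measure *irgA*, *tonB1* and *vibF*, plus *cpxP* for Cpx activity.
3. Divide mutant by parent for each gene, with and without CpxR.
4. Confirm that the Fur reporters respond to an hour in about 130 µM dipyridyl, even without CpxR, and that equimolar iron prevents this.

I expect the other Fur targets to stay flat and the *hutA* difference to vanish without CpxR. In that case, write that Cpx raises *hutA* and that you found no evidence of iron limitation in LB. Your starvation claim needs several targets to stay high without CpxR.

Don't rest the paper on rescue by iron or by deleting the siderophore synthesis gene *vibF*. Both turn off Cpx, so a falling signal would not demonstrate starvation.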